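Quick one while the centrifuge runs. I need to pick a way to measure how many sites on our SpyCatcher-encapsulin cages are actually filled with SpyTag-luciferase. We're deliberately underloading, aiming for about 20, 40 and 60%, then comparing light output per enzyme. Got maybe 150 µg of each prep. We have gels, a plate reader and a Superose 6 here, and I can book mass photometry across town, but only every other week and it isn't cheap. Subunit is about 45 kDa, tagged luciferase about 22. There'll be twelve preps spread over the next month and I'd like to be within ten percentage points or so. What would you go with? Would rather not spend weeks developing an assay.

I'd use SDS-PAGE with Coomassie densitometry. The bond survives boiling, so empty subunit runs near 45 kDa and filled subunit near 67 kDa, and their ratio within a lane gives occupancy. That should get you within ten points for under 10 µg per prep, with an afternoon's setup.

Heat in reducing sample buffer at 95 °C for ten minutes and promptly run about 0.5, 1 and 2 µg on a 4 to 20% gel, alongside uncoupled cages and luciferase alone. Check that nothing remains in the wells, since encapsulins can be stubborn to dissociate. Scan without saturation and divide each band's intensity by its mass, so occupancy is (I67/67) divided by (I67/67 + I45/45). Skipping that correction would make a true 40% read as 50%. Use Coomassie in preference to stain-free imaging, which depends on tryptophan content.

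To check for staining bias, drive one small aliquot to completion with excess luciferase, boil it, and mix it with boiled uncoupled cages just before loading to give 20, 40 and 60% filled subunits. If the cages won't fill completely, use the loss of the 45 kDa band at equal cage loading as your cross-check. Freeze aliquots of the two components separately and run one freshly made mixture on every gel to keep the month's preps comparable. If stored together, leftover luciferase may couple to empty subunits even after boiling, possibly because SpyCatcher refolds, and your standard would drift upward.

The bigger risk to your comparison is free luciferase, which gives light without occupying a site. Underloading should leave little, but look for it at 22 kDa, and if it is there, clean up on the Superose 6 and measure both occupancy and light on the same pooled fractions. Get enzyme concentration from occupancy multiplied by subunit concentration, using known amounts of uncoupled cage on the gel as standards, and include a free luciferase reference on each plate.

I'd skip mass photometry for the routine work. One session is only worth booking if the gel checks disagree or you need to know how evenly the enzyme is distributed between cages.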